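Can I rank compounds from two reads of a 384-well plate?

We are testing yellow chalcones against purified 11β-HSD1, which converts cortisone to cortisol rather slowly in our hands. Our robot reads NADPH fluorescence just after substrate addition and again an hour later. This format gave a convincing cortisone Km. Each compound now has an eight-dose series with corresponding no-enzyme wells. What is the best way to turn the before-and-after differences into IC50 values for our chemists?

A quick fit could rank your chalcones by their optical effects and send the chemists after the wrong compound. Chalcones absorb light used to excite NADPH, and the small drop from a slow, inhibited enzyme is easily swamped by background signal loss. A no-enzyme well can drop further than its reaction well, which reads as negative activity. Errors in the other direction look like activation. Your Km plate contained no chalcone, so it tested none of this.

NADPH standards at every dose would correct brightness, but a negative difference would stay negative. Raising the enzyme concentration also distorts potency once it nears the IC50. Base the ranking on cortisol, measured by LC-MS.

1. Confirm that cortisol is the only product, and use a time course to choose an interval over which it accumulates linearly.
2. Dispense triplicate dose series, uninhibited wells with equal solvent, and no-enzyme wells containing compound.
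3. Prewarm with NADPH, then start with cortisone slightly below Km.
4. Stop each well after an identical interval with cold acetonitrile. Add deuterated cortisol as internal standard and centrifuge.
5. Inject the supernatants, using a gradient that resolves cortisol from cortisone. Check with spiked samples that the chalcones do not alter the response ratio.
6. Calibrate cortisol/internal-standard area ratios against authentic cortisol with 1/x weighting. Quantify only peaks at least ten times the noise, and confirm that no-enzyme wells have no cortisol.
7. Divide concentration by time, normalise to the uninhibited wells, and fit percent activity = 100/[1 + ([I]/IC50)^h], with h as the slope factor.

Direct support for this comes from a different enzyme and inhibitor, so keep both optical reads on the first plate and compare them with cortisol from those wells. Fluorescence may still serve for compounds whose inhibited wells clearly outpace their blanks.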